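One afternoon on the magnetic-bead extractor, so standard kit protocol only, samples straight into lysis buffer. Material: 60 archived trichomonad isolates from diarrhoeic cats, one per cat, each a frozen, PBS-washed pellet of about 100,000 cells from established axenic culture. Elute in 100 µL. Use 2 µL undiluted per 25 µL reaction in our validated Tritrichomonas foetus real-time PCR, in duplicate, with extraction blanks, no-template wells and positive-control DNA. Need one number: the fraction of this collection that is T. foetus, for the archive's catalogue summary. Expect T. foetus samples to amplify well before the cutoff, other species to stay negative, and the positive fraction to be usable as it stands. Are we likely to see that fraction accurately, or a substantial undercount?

An accurate fraction requires that each T. foetus pellet yield enough amplifiable DNA, that the eluate permit amplification, and that the assay distinguish this species from the others.

The amount of template can be estimated. A pellet of 100,000 cells eluted in 100 µL gives 1,000 cell equivalents per microlitre, or 2,000 per reaction at full recovery. Even 1% recovery leaves 20, which should be detectable with a single-copy target and comfortably so with a repeated one. At a fraction of a picogram per cell, the total is only tens of nanograms, so neither the beads nor the reaction should be overloaded.

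The least directly established step is whether a standard kit recovers that DNA, since positive-control DNA does not test extraction. Trichomonads in culture have no tough cyst or spore wall, so detergent and chaotrope should lyse them readily. They do contain active nucleases, but freezing arrests these, and transfer straight into lysis buffer denatures them. A short amplicon also tolerates considerable fragmentation. A false negative would require losing well over 99% of the template, and this handling offers no evident route to that.

Inhibition is the next candidate, because the eluate is undiluted and the cats had diarrhoea. However, the material is established axenic culture, so faecal inhibitors were left behind during passage. The PBS wash removes most of the medium, and bead purification removes most of what remains. Storage polysaccharide from so small a pellet is negligible when only a fiftieth of the eluate enters the reaction.

Species discrimination rests on the assay's validation, and pure cultures are a simpler matrix than clinical samples. Carry-over from strong positives would inflate the count, and the blanks and no-template wells monitor for it. Culture may have favoured some species over others, but that would matter only for prevalence in cats. The requested number describes the archive itself, and all 60 isolates are being tested.

None of these risks provides a credible route to a substantial undercount. T. foetus isolates should amplify well before the cutoff, and the positive fraction should be accurate for this collection. Run the protocol as planned and enter that fraction in the catalogue.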